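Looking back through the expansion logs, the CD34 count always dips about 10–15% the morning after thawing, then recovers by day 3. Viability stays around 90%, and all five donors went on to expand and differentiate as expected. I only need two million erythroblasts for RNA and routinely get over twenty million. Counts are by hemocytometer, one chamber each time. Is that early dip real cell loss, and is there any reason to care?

It's probably a small real loss, and there's no reason to care. Some cells damaged by freezing die overnight, before the survivors start dividing. They can break up and drop out of the count, so viability still looks good.

A single chamber count of 100 cells carries about 10% sampling error, so you can't trust the size of any one dip. Noise alone would go up as often as down, though, which is why the consistent direction suggests some loss.

All five donors performed normally and you have ten times the cells you need, so carry on as you are, using day 3 as your baseline for growth. I'd only look again if a vial hadn't recovered by day 3 or 4.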